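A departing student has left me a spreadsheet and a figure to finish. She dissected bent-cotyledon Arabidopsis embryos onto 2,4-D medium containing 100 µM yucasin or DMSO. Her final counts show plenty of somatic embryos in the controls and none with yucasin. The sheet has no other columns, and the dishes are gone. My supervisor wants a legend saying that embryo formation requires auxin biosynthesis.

I cannot write that yet. These explants met yucasin immediately after dissection, which can kill every one, and dead tissue would give exactly these zeros. The controls only show that DMSO was tolerated. The lethality rests on one laboratory's observation, so I will call her result inconclusive and watch survival myself.

I will repeat the experiment with one day on plain 2,4-D medium, then move the groups to yucasin or 0.1% DMSO. I will log growth and bleaching separately from embryo counts. Only a reduction in living explants can support that legend.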